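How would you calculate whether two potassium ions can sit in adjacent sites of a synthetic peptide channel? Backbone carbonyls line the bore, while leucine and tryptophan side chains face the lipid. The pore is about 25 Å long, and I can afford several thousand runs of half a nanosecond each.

Your binding groups carry bulky attachments that may turn more slowly than your runs last. Whenever a sluggish motion affects binding, short simulations weight its states by chance, and the calculated wells inherit those weights.

A tryptophan turning in the lipid could shift its carbonyl, so biasing only the ions might make a stable pair look unstable, or the reverse. Whether your peptide has this coupling needs checking.

Even an outward-pointing side chain can set the ion energies when its backbone is the ligand. Begin with trial umbrella windows, biasing each ion at 20 kcal/mol/Å², and inspect all the side-chain torsions for scarce flips or shifts with loading. For any suspect, make one map per rotamer at 0.5 Å spacing, using a uniform dihedral restraint and a separate WHAM run. These maps have unrelated zeros, so next scan that torsion in 10° steps with the sites held empty, singly filled and doubly filled, to learn which rotamer each occupancy prefers.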